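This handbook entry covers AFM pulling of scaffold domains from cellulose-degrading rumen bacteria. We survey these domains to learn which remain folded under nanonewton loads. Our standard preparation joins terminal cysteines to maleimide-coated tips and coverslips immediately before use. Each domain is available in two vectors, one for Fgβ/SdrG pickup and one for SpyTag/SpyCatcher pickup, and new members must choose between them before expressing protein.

Choose the Fgβ/SdrG vector when you need the greatest force. On our anchors, the covalent option may top out below the roughly 2 nN available reversibly.

1. Write down each link and whether it has been hydrolyzed or loaded before. Maleimide adducts strengthen through ring opening under tension. Reversible binding permits repeated loading, whereas a covalent tether is destroyed the first time it is used.
2. Pilot any SpyTag construct with ordinary cantilevers. The expected shortfall rests on sparse evidence, and its size must be measured.
3. If the reach is inadequate, try mild alkaline hydrolysis after coupling, or a maleimide-free attachment. Apply it to tip and coverslip alike, because the weaker end decides the outcome.
4. Include untreated controls and require a normal single-molecule fingerprint. These fixes need validation, and high pH can harm a fold.
5. Compare medians and upper percentiles at the same loading rate, which is pulling speed multiplied by the force-piezo slope before rupture. Record values mostly reward larger datasets.
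6. Describe a domain that never opens as stable up to its observed detachment forces, since nothing higher was tested.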